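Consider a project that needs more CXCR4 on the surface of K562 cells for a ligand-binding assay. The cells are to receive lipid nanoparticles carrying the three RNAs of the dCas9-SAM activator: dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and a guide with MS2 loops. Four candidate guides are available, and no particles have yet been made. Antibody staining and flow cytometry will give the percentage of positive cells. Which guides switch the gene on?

Formulate dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass. For 4 µg of guide, this means 3.2 µg of dCas9-VP64 mRNA and 25 ng of MPH mRNA. These proportions give guide-specific CD25 activation in Jurkat cells, and a different gene or line does not automatically call for a fresh titration.

The tempting design uses equal masses, with untreated cells as the sole reference. That supplies 160 times as much MPH per unit of guide, and in J-Lat cells excess MPH can turn on the HIV reporter without a targeting guide. Whether host genes such as CXCR4 respond likewise is unknown, but untreated cells could never reveal it.

Therefore, prepare a fifth formulation that differs only in carrying a scrambled MS2-loop guide. Give all five at the same dose, and stain them alongside untreated cells. If the scrambled formulation raises CXCR4, reduce MPH first and repeat the comparison, since giving fewer particles leaves the proportions unchanged. Otherwise, take the guide that most clearly exceeds the scrambled control into the binding assay.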